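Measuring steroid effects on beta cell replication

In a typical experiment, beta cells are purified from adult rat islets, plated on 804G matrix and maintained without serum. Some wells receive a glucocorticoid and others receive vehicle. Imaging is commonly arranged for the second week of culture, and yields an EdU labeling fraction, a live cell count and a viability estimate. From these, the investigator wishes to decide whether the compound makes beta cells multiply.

Fix the first dose relative to seeding, no later than day 3. Counting backward from imaging can push it to day 6 or beyond, when fully viable cells may no longer respond. Continuous early treatment recruits cells for about two weeks, so a later endpoint simply calls for longer treatment.

Count baseline cells on day 1 and add vehicle or compound, with 0.1–1 µM 6α-methylprednisolone as the reference. Renew every three days. Supply 10 µM EdU for the final 72 hours, beginning at least two days after first dosing. Because labeling can rise without expansion, also count live cells in whole parallel wells with Hoechst and propidium iodide, relative to baseline and vehicle. Expect no gain at day 6 and roughly 1.5-fold by days 12–15.

Report a negative result after a late start as inconclusive. Repeat with day 1 and delayed starts in the same preparations, matching exposure and labeling durations and using age-matched vehicle. The evidence for this window is limited, and days 4 and 5 are untested. Compare start days before applying it to other species, media or mitogens.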